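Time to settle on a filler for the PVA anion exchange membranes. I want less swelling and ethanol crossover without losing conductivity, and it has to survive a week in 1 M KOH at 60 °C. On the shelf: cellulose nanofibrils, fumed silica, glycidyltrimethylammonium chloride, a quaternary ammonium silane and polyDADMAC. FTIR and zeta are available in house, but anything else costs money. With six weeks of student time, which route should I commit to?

I'd commit to cellulose nanofibrils coated with polyDADMAC, in crosslinked PVA. The fibrils restrain swelling, and polyDADMAC is your most alkali-resistant cation. Silica and siloxane bonds dissolve in hot KOH, while groups grafted with glycidyltrimethylammonium chloride degrade more readily.

Add a 0.2 wt% fibril dispersion slowly to an equal volume of vigorously stirred 0.2 wt% polyDADMAC, since keeping the polymer in excess limits clumping. After an hour, centrifuge and wash, looking for a zeta potential that holds around +30 mV. Cast at 0, 3, 6 and 10 wt% filler with your usual crosslinking.

The coating adds little charge overall, so if conductivity drops, blend in 10 to 20 wt% extra polyDADMAC. Leaching is the main risk, and tighter crosslinking is the first fix. If the coated fibrils won't disperse, use plain fibrils, mixed into the PVA before the polyDADMAC.

Allow two weeks for preparation, two for ageing and testing, and two for repeating the best formulation. Compare swelling, titrated exchange capacity and FTIR before and after the KOH week, and screen crossover by ethanol weight loss from a membrane-sealed vial. Spend your money on conductivity and proper ethanol permeability for the winner and control. Put your very first film into KOH straight away, so any failure shows early.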